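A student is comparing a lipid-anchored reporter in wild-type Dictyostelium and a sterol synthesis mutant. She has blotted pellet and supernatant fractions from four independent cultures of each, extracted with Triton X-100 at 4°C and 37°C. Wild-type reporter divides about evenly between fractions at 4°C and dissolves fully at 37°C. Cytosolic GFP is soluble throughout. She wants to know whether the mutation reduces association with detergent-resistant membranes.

Let f be the fraction of reporter that resists extraction. With equal proportions loaded and detection linear, the background-subtracted bands are P = kf and S = k(1 − f), where k reflects expression and exposure. Dividing removes k:

P/S = f/(1 − f).

Warming lowers f, and weaker association moves that decline toward colder temperatures. If f is near one for both strains at 4°C and near zero for both at 37°C, quite different curves give matching bands. That situation calls for an intermediate temperature, piloted around 20°C.

Here, however, wild-type f is about one half at 4°C. The cold extraction already lies on the slope of the curve, where weaker association would lower P/S measurably. A warmer extraction would only push both strains toward zero.

She should therefore use the blots she has. She calculates P/S at 4°C for each culture and compares strains by Welch's t-test, keeping 37°C as the solubility control. A lower mutant ratio would indicate reduced detergent resistance, without identifying its cause or proving anything about rafts in living cells.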